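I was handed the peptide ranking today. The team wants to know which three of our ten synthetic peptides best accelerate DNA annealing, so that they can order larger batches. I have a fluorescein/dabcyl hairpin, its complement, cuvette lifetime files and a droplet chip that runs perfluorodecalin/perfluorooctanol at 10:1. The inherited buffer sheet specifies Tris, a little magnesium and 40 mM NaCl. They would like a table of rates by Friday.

My ranking depends on rates, and those depend on reference decays being valid inside droplets. At 40 mM NaCl I cannot assume that. This carrier can warp a hairpin's decay at low salt while the cuvette files look perfectly well behaved, and I might credit a peptide for an interface effect.

So I will first remake every aqueous feed with 150 mM NaCl. That figure comes from a single hairpin system, which means I still need side-by-side droplet and cuvette decays of reactant and product, alone and with each prediluted peptide. I also want equilibrated samples to stay constant down the channel. If the formats disagree, I will titrate upward in both.

Extra salt could weaken peptide binding, so I must check that as well. If low salt proves essential, I will try a surfactant that passivates better and redo the comparisons.

After that, I can fix the normalised references, fit (1−α)F_start + αF_product with instrument-response convolution, and extract rates from product fraction α versus time, taking time as distance over measured droplet speed.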